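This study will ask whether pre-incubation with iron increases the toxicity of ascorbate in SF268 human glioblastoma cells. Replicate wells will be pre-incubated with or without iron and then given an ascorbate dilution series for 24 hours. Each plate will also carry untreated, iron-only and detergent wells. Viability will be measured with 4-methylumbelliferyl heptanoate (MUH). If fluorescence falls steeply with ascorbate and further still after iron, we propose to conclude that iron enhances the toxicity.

The compound under test is ascorbate, and the proposed conclusion rests on a signal that falls. MUH is known to mislead in glioblastoma cells in a different circumstance. With 4 mM dehydroascorbic acid, the oxidized form, it remains nearly flat at 24 hours while sulforhodamine B (SRB) staining shows up to about half less attached protein. A claim about that compound would require SRB on the same wells.

This design contains no such arm. MUH correctly detects the strong toxicity of ascorbate, and the enhancement by iron pre-incubation in SF268 cells appears by SRB just as it does by MUH. We will therefore use the ordinary MUH procedure and analysis.

1. After ascorbate exposure, all wells will be washed with phosphate-buffered saline.
2. Cells will receive serum-free, phenol red-free medium containing 100 µg/mL MUH and will be kept at 37 °C for one hour. Fluorescence will then be measured at 460 nm.
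3. We will confirm that the untreated wells give a strong signal and that the detergent wells show the expected near-total loss.
4. Each reading will be expressed as a percentage of the untreated mean on its plate. The iron-only value will be reported so that any effect of iron itself is visible.
5. To compare the two ascorbate curves, we will scale each to its own zero-ascorbate wells, using the iron-only wells for the iron series.
6. At each ascorbate concentration, we will report the difference between the series together with the variation among replicates. Concentrations at which ascorbate alone leaves some signal will be the most informative, because they leave room for a further fall.

If the iron series lies below the ascorbate-only series by more than replicate variation, we will accept the larger MUH drop and conclude that iron pre-incubation increases ascorbate toxicity in SF268 cells.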